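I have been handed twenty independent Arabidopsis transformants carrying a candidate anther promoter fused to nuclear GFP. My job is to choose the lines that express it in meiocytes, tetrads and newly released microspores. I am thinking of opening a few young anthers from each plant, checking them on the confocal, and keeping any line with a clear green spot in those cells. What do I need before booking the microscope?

A quick look could pass all twenty lines, including silent ones. These cells typically have one green dot without any transgene, and it lasts until the mid-uninucleate stage. Whatever structure produces it, I cannot treat a spot as proof of expression.

Reports vary by lab, so I'll image nontransgenic plants beside my transformants, with identical settings, from meiocytes to binucleate spores. Later spores should offer a cleaner background, but cannot establish early promoter activity. I'll keep only lines with nuclear signal clearly distinguishable from anything in controls of the same stage.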